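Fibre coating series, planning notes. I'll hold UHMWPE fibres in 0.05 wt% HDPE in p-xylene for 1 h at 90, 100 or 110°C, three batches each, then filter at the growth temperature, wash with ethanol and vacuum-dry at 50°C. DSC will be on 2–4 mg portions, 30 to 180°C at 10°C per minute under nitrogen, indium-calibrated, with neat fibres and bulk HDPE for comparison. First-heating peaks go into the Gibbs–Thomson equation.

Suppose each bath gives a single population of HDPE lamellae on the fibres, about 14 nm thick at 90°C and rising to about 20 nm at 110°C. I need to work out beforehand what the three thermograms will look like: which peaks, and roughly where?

Let's follow the HDPE. It either crystallises on the fibres, leaves in the filtrate, or stays in the liquid wetting the cake, where cooling and ethanol precipitate it. Could that last portion add a peak? A few grams of retained liquid per gram of fibre, at 0.05%, leaves roughly 0.1–0.3% of the fibre mass. We would see at most a faint low-temperature shoulder, most plausibly at 110°C, where the coating is sparsest. A rinse with xylene at bath temperature would remove it.

Drying at 50°C leaves the lamellae unchanged. Could they melt and recrystallise during the scan? A separate peak needs substantial regrowth within about a minute, but 14–20 nm lamellae melt where polyethylene crystallises slowly. We might get slight thickening or broadening, chiefly in the thinnest.

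Now we convert thickness to temperature. Taking an equilibrium melting point of 145.5°C, a fold-surface energy of 0.09 J/m² and a melting enthalpy of 280 J/cm³, the depression is roughly 270 K divided by thickness in nanometres.

We therefore expect one small coating peak at roughly 126°C, 129°C and 132°C for the 90, 100 and 110°C baths, uncertain by about four degrees through the constants and probably weakest for 110°C. Each trace also has the large fibre endotherm around 145–150°C, with any higher shoulders matching the neat fibres.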